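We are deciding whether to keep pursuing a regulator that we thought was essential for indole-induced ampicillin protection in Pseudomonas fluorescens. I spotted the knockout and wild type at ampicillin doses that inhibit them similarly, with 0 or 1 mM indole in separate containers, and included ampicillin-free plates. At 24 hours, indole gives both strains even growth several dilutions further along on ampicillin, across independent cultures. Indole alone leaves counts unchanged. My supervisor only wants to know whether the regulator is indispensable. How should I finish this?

You can finish with the design you have. The deciding observation is that your knockout grows further along the dilution series when indole is added.

A single indole concentration misleads when a mutant shows no benefit from it. The mutation may have raised or lowered the effective concentration, and you would need a series to distinguish that from a lost response. Your knockout responds at the usual concentration, and no result at another dose could undo that.

Convert countable spots into viable counts, correcting for dilution and volume. For each culture, divide the count on ampicillin by the count without it, once for 1 mM indole and once for none. Take log10 of each fraction and subtract the no-indole value from the indole value. Use the detection limit for empty spots, and show the spread across cultures.

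Then tell your supervisor that protection occurs without the regulator, so it is not indispensable in this assay. Avoid saying that it plays no part, since a partial contribution is a separate question.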